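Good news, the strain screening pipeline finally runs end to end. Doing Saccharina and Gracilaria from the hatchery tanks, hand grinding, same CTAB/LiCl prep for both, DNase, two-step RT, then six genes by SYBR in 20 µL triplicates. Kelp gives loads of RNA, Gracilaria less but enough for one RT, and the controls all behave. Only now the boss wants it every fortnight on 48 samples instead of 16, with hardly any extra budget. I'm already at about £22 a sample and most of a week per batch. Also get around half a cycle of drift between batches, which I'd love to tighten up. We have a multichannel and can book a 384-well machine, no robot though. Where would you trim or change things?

I'd move to 384-well plates at 10 µL first. Tripling the samples on a flat budget means about £7 each, which is unlikely, so cost each step before promising anything.

- Go to duplicates if your triplicates usually agree within about 0.2 cycles. With the smaller volume, that cuts master mix per sample by two thirds, and 576 reactions fit on two plates with controls.
- Halve the RT and DNase volumes, keeping concentrations the same. Diluted fivefold, a 10 µL RT covers all six genes.
- Grinding is probably your biggest time cost. Borrow a bead mill and use steel beads with frozen blocks, or freeze-dried tissue. Extract in two sets of 24, with any LiCl step overnight.
- Keep CTAB for the kelp, whose phenolics and alginate defeat columns, but try guanidine lysis and silica columns for Gracilaria. Skipping the precipitation saves a night, and agar producers often yield several times more RNA this way. Homemade buffers and generic columns keep the cost down.
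- For drift, put all samples for a given gene on one plate, and include aliquots of a pooled cDNA calibrator for each species every time. Fix thresholds and buy single reagent lots. Put a pooled RNA through each RT batch too, to reveal drift from that step. Shifts shared by targets and references largely cancel on normalisation.

Compare old and new methods on about eight samples first, watching Gracilaria yield and weakly expressed genes, which may still need triplicates. If it's still too expensive, screen with the most informative targets plus two references, and run the full panel only on promising strains.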